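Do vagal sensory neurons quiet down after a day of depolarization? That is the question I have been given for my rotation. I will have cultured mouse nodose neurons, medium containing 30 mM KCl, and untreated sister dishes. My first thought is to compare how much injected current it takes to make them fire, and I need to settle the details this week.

The shape of that current could matter. Small mouse dorsal root ganglion neurons treated this way resist ramps and spike less to big steps, while step rheobase rarely shifts clearly. For nodose cells, that is a reason to look. I will give each one 1 s ramps and steps from −60 mV, counting spikes through fourfold step rheobase. Cells that answer only steps will be tallied and scored at my ramp ceiling, with a second analysis omitting them. Unless my sister-dish pilot shows that step rheobase detects a difference, ramps and big steps both stay.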